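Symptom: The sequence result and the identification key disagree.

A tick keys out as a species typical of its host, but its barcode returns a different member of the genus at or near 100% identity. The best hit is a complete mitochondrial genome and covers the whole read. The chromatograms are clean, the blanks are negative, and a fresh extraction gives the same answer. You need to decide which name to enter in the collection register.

Investigate the matching record before overruling the key. Clean blanks and a repeat extraction make contamination less likely, but say nothing about the reference. A whole mitogenome can carry the wrong name, and tightening the identity threshold will never remove a perfect match.

1. Check whether the right answer was available. Write down all candidates for the host and locality, search their synonyms too, and see which have sequences covering your marker. An unrepresented species cannot appear as a competing hit.
2. Obtain several independently submitted sequences for each candidate, ideally from vouchers identified by morphology. Sequence vouchers yourself where there are none.
3. Run the decisive check. Extract just your amplicon from the mitogenome, align it with the other references and your read, and infer a maximum-likelihood tree with bootstrap support. See whether the hit falls among the other records of its named species.
4. Measure your read against those other records, dividing differing sites by compared sites. If it matches the mitogenome alone and is distant from the rest, suspect the mitogenome. Your tick may not even belong to that species complex.
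5. Quarantine any reference that groups with another species or far outside its own. Derive cutoffs from the gap between within-species and between-species distances among verified records, then search again.
6. Re-examine the specimen and sequence a second marker, checking its references the same way. Another mitochondrial gene is useful provided the match comes from different records.
7. Before reusing the corrected database, confirm that it names known specimens that were not used to build it.

Register the species if morphology and both markers agree. If they do not, enter a provisional name and keep the tick.

The tree alone cannot tell you why a record is anomalous, and some divergent records are real lineages. If hybridisation or shared mitochondria are possible, add nuclear markers.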